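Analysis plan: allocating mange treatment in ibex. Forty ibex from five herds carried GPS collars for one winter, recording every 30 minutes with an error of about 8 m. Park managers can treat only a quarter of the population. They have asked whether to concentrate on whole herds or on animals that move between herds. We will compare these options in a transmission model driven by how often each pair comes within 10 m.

Standard practice would feed the model contacts from individually interpolated tracks, which could understate spread within herds. Separate smoothing reveals rare encounters but can move herd-mates apart. The displacement persists across successive minutes, so losses can exceed gains even when one close minute qualifies a whole window. That could wrongly favour treating the animals that link herds.

We will therefore check the inputs before ranking treatments.

1. We will predict minute-by-minute positions from each animal's movement model and score each 30-minute window once if it contains contact.
2. Each pair's daily rate will be set against its raw rate. Links that appear, vanish, strengthen or weaken will be tabulated within and between herds, and predicted distances examined at recorded contacts.
3. Where herd-mates lose contacts, we will run the transmission model with raw and then interpolated within-herd rates, retaining the newly found links in both runs.
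4. We will repeat this at 5 and 15 m and with alternative movement models.

Accuracy for cohesive herds is unestablished, so we will test it by thinning simulated herd tracks. If the preferred treatment changes between runs, we will report the choice as unresolved.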